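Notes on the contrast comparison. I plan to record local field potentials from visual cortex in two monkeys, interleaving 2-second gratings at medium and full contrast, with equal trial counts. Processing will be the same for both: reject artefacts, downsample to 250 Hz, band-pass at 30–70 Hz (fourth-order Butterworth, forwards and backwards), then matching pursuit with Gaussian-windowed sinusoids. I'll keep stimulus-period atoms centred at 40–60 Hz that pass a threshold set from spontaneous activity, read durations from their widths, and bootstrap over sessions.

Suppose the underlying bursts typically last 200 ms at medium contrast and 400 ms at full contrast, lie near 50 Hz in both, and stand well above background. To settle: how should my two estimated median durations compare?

Let's put the filter's timescale beside the bursts'. Filtering can smear events and ring, but a 40 Hz passband gives a main response lasting roughly 25 ms, with small tails. Our bursts last 200 and 400 ms, so their bandwidths are only about 5 and 2.5 Hz, sitting near 50 Hz where the filter is flat. Even treating the smear as a Gaussian blur, widths add in quadrature and 200 ms becomes about 202 ms. We would need bursts just a few cycles long for this to matter, and we have ten and twenty. Sampling at 250 Hz gives five points per cycle, which is ample.

Could matching pursuit split long bursts or merge neighbours? It can when phase wanders or bursts crowd together, but nothing here suggests enough of either to erase a twofold difference. Both lengths fit comfortably within two seconds, and both stand well above background, so thresholding should lose few real events.

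We should therefore find the full-contrast median about twice the medium-contrast one, roughly 400 versus 200 ms, provided we convert atom width to duration using the same definition as for the underlying bursts.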